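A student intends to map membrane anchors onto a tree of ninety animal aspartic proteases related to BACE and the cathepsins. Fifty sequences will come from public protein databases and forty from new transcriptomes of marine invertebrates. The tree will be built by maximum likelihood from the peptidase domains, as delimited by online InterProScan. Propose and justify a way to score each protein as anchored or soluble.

Model answer. The dataset mixes previously catalogued items with unseen ones. A program that consults its records for the former and calculates results for the latter is really applying two methods. If these cover different features, the output partly reflects which items were catalogued.

Many of the fifty public proteases will be identical to UniProt entries. Were anchors scored from the domain output, these could appear soluble while their newly sequenced relatives kept their helices, scattering false gains and losses across the tree.

The grounds for concern are specific. InterProScan's web version, around 2013, could report no helices for an exact UniProt match although a one-residue variant showed them, probably because licensed predictors were missing from its records. Whether another version does so must be checked.

The student should score all ninety by running TMHMM and SignalP directly. If restricted to InterProScan, she should disable precalculated lookup or, failing that, make one recorded conservative substitution in each working copy, clear of the termini, hydrophobic segments and catalytic motifs. The originals are kept for the tree. A known UniProt membrane protein, submitted with and without such a change, should reveal whether the workaround is needed. She should score "anchored" for a C-terminal helix beyond the peptidase domain, and "predicted soluble" only when a fresh prediction on a complete sequence finds no anchor.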